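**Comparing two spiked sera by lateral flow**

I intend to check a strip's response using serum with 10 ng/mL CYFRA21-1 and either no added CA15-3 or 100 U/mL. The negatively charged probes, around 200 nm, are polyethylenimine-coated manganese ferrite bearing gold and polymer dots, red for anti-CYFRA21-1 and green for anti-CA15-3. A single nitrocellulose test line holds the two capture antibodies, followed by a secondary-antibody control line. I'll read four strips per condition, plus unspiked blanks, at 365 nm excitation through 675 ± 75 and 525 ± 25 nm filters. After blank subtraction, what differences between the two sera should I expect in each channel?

Each colour reaches the test line through its own sandwich. CYFRA21-1 links red probes to one capture antibody, and CA15-3 links green probes to the other. Both sera contain the same amount of CYFRA21-1, so only the green sandwich has more antigen available in the second serum.

With a shared line, it is worth asking whether one marker could register in the other's channel. That would require substantial cross-binding or spectral overlap. A cytokeratin 19 fragment and the mucin MUC1 are unrelated antigens, so antibody cross-recognition is unlikely. The probes' negative charge discourages them from sticking to each other, and blank subtraction removes ordinary background binding and the contribution of endogenous markers. The filters pass 500–550 and 600–750 nm, leaving a 50 nm gap. Red dots should emit very little in the green window, and any leakage would be the same in both sera. The green emission tail may add a little to the red reading, but it should be minor beside the direct signal from 10 ng/mL CYFRA21-1.

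You should therefore expect the green channel to be near zero without added CA15-3 and clearly positive at 100 U/mL. The red channel should be clearly positive and about equal in the two sera, with any difference small compared with the change in green. The control line should appear on every strip.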